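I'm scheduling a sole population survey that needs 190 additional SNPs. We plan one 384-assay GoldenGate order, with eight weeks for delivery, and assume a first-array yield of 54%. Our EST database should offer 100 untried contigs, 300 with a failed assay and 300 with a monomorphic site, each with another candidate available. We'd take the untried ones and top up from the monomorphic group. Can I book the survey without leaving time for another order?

Your timetable assumes a yield, and most of the order would draw on sources with one wrong prediction already against them. An average success rate seldom holds for such a group, since the weakness behind one error often underlies the neighbouring predictions. An attempt that simply breaks down leaves its source's credibility much as it was.

For your contigs, the weakness is probably a handful of erroneous or unrepresentative reads supporting several sites. Breakdowns probably come from something confined to an oligo site, such as an intron. A flat 54% predicts 207 markers, an overestimate that you would discover with the survey booked and a replacement order eight weeks away.

A monomorphic result strongly lowers the prospects of a contig's other SNPs, to about two-thirds of the usual yield, whereas a failed assay hardly lowers them. Your present list should give about 54 markers from the untried contigs and 102 from the other 284, leaving you more than 30 short.

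Use the 100 untried contigs and 284 failed ones instead, with oligos placed away from the earlier sites. That should give a little over 200 markers. The margin is modest and the rates are not firmly established, so book provisionally, and confirm once the first plate shows how many assays both work and vary.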